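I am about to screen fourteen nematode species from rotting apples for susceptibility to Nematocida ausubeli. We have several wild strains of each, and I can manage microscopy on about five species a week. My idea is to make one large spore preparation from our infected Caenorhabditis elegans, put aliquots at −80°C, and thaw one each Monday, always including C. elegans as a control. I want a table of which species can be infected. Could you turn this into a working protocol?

The most important change is to purify spores for each week's exposures and use them that day. Storage at −80°C can remove their ability to infect a marginal host while they still infect C. elegans. Your plan could thus produce false negatives with a successful control every week.

1. Keep the parasite growing in live worms throughout the screen, and time each group's larvae for purification day.
2. Purify the spores, filter out worms and eggs, count, and plate. A short wait on ice is reasonable, but do not freeze them.
3. Divide that preparation equally among the week's species, with at least two strains of each, and add a higher dose. Include C. elegans and spore-free plates every week.
4. Incubate at 23°C and score meronts and spores at about 72 hours. Examine negatives again at 120 hours.
5. Take each species through perhaps three rounds, each from a new preparation.
6. Log spore age, storage history, and the numbers infected and examined. If you ever use a thawed aliquot, accept its positives and redo its negatives with fresh material.
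7. In your table, mark species infected only by fresh spores as weakly susceptible. Enter negatives as no infection detected under your conditions. With none infected among n worms, the 95% upper bound is about 3/n, or 3% for 100 worms, and applies only to that inoculum.

The evidence behind this precaution is thin. It is not known how quickly the loss occurs, whether freezing or ageing causes it, or whether extra spores make up for it. If you hope to use frozen stock later, test one preparation fresh and again after the intended storage time, with identical doses and strains. Include the least susceptible host that fresh spores infect, and make it your sensitivity control from then on. Frozen aliquots remain fine for routine C. elegans infections.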